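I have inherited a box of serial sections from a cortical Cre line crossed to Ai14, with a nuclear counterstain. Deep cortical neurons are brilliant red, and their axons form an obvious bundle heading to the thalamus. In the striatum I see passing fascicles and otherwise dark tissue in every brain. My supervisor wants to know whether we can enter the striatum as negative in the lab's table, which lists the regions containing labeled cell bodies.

A bright pathway next to a dark region makes me pause over what I am calling negative. If the entry meant that these neurons send no branches to the striatum, these slides would be insufficient. Fine, scattered axons can escape a reporter that displays bundles well, and I would need strong Cre-dependent viral labeling on one side, followed by a search of the target.

But this table lists cell bodies. They are large, they fill well with tdTomato, and I can already see individual ones in the cortex of the same sections. My positive comparison is therefore the same kind of object as the one I am seeking. The reporter cross suits this job, and tracing injections would add nothing to it.

I will outline the striatum with an atlas, inspect regularly spaced sections from front to back, and focus through any suspicious red profile to see whether it contains a nucleus. If none does, I will enter "No reporter-positive cell bodies were detected in the striatum" and record the section spacing.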